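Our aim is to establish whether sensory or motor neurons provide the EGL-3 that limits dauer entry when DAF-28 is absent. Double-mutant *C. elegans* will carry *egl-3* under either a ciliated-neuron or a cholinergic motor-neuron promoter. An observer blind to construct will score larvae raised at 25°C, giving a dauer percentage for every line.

The analysis will also cover intestine- and muscle-directed constructs, since both give some rescue in this assay, through an undetermined mechanism. Success with either neuronal promoter therefore cannot establish the native source. Because outcomes vary by lab, and cell-restricted rescue is ordinary, we will test every construct ourselves, comparing three reporter-positive lines with their non-transgenic siblings. Reduced dauer will be read as sufficiency. Our first follow-up, not yet validated here and vulnerable to redundancy, will be cell-specific deletion. Only cells implicated by deletion will be called a source.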